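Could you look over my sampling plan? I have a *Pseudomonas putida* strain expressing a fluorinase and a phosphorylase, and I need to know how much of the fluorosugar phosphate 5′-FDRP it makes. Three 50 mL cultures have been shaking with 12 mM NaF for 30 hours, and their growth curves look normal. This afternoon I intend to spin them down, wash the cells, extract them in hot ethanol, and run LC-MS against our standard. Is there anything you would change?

Extracting only the cells is customary for sugar phosphates, but here it could miss most of your 5′-FDRP. Charge holds a molecule in only while membranes are intact, and fluoride can damage them even when growth looks normal.

Save the supernatant and treat it as the likely main pool, using submicromolar standards prepared in medium. Assay the wash and pellet too. For each fraction, multiply concentration by volume and divide by spike recovery, then add the amounts. Your own fractions will establish the split, although they cannot tell leakage from export.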